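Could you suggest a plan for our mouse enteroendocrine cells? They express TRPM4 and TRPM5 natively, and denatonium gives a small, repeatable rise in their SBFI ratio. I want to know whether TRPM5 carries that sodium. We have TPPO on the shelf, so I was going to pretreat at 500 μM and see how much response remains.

Make knockdown your primary test. In human HGT-1 cells, that TPPO dose alone raises SBFI about as much as 3 mM caffeine, and combining them roughly doubles the response, although TRPM5 knockdown removes most of caffeine's effect. Your cells may differ, so check TPPO alone. Nicotine can also shift the baseline, and 9-phenanthrol overlaps SBFI's spectrum.

Silence each channel separately, include mock and non-targeting controls, and verify by qPCR. From each group's ratios, calculate R(denatonium)/R(vehicle) − 1. A reproducibly smaller response after silencing supports that channel's involvement.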